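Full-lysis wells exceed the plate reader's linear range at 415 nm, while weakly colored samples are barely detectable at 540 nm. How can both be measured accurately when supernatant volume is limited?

Read everything at 415 nm and dilute only the wells that are too strong. Hemoglobin absorbs roughly nine times more strongly there than at 540 nm, so you keep the sensitivity for weak samples, and dilution uses very little supernatant.

Read the samples neat, then move 10 µL from each full-lysis or over-range well into 90 µL of assay buffer, or use 1:20 if needed. Aim for an absorbance between about 0.1 and 1.5, within your reader's linear range. Keep the final read volume the same in all wells, because it sets the path length. Subtract the buffer blank before multiplying by the dilution factor, then calculate percent hemolysis as 100 times (sample minus negative control) divided by (full lysis minus negative control).

If you'd rather avoid dilution, read the same plate at both wavelengths, which takes no extra sample. Run a twofold series of fully lysed cells from the same suspension, from 100% down to about 0.2%, and fit a separate line over the linear range at each wavelength. Use 415 nm for weak wells and 540 nm for strong ones, checking that intermediate wells agree. Never divide a raw 415 nm reading by a 540 nm control. This is the better option when many samples span the whole range.

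For very small volumes, use a half-area plate, where 50 µL gives about the same path length as 100 µL in a standard well. Spin out bubbles before reading, and include cell-free sample blanks, since yellow compounds and turbidity interfere more at 415 nm.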